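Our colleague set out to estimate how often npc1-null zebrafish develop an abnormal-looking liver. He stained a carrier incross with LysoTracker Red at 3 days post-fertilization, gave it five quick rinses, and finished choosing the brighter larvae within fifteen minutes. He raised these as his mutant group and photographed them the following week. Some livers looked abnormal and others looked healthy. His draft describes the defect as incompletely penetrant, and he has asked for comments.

The penetrance claim is premature, because the healthy fish may not be mutants. Three quarters of the clutch are expected to be unaffected siblings, and fifteen minutes after staining they are nearly as fluorescent as homozygotes. Extra rinses cannot substitute for time. Useful contrast appears as siblings lose the dye and mutants hold on to it.

He should genotype any remaining fish and repeat the selection on a new clutch. After an hour in 1 µM LysoTracker Red and three rinses, the larvae need to **rest for two hours in clean egg water**, in darkness at 28.5°C. Known wild types should go through the same steps. If those still glow, he should change the water and wait longer. He can then anesthetize small batches in 0.16 mg/ml tricaine and keep larvae whose olfactory placodes, in front of the eyes, are still intense.

This sort has not been widely validated, so healthy-looking fish still need genotyping. Penetrance is the number of affected homozygotes divided by all homozygotes examined.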